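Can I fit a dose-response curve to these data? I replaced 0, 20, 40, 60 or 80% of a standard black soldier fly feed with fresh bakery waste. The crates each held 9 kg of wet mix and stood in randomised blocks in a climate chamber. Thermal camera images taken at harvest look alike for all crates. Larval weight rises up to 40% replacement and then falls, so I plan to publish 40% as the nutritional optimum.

That curve could label a temperature effect as a nutritional optimum. Wet mixes heat themselves, and moderate warmth can help growth while overheating can hinder it. Because each mix follows its own schedule, crates in one chamber can differ by more than 20 °C and then converge. Blocking cannot remove heat that comes with the treatment, and your camera saw only the surface on the last day.

Run the series again with a logger in each crate's core from filling onward. Every day, note pH, edge temperature and larval position, and weigh a sample. Plot growth, calculated in percent per day as 100 × ln(later weight / earlier weight) / days elapsed, alongside the temperature traces. Look for slowing during or after peaks, and count survivors.

Should the traces differ, describe 40% as the best level under your conditions, heating included. How much weight heat accounts for is not established. You can check by running every level cooled and uncooled at equal ration, moisture and density, verifying that the cooled traces match, and seeing whether the weight differences narrow.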